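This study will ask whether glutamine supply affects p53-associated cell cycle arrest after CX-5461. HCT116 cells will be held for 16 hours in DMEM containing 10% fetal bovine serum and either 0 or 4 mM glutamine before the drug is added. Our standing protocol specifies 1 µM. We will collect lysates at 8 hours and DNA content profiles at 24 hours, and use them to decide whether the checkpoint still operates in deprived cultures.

The primary comparison in deprived cultures will be 10 µM CX-5461 against vehicle. Without glutamine, HCT116 cells show neither a pre-rRNA decrease nor p53 activation at 1 µM, and both return at 10 µM. The standing protocol alone could therefore lead us to mistake an ineffective dose for a checkpoint defect.

Both media will receive vehicle, 1 µM and 10 µM, with AMG 232 as a control for p53 stabilisation. At 8 hours we will harvest RNA as well as protein, and quantify pre-rRNA by RT-qPCR of the 5′ external transcribed spacer alongside the p53 immunoblot. All outcomes, including cell cycle fractions, will be compared with vehicle in the matching medium, since deprivation itself slows proliferation.

We will attribute a response at 10 µM to nucleolar stress only if it requires uL5/uL18. Any arm in which pre-rRNA and p53 are both unchanged will be reported as showing no evidence of an effective dose. Conclusions about arrest will be drawn from arms in which pre-rRNA falls and p53 rises.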